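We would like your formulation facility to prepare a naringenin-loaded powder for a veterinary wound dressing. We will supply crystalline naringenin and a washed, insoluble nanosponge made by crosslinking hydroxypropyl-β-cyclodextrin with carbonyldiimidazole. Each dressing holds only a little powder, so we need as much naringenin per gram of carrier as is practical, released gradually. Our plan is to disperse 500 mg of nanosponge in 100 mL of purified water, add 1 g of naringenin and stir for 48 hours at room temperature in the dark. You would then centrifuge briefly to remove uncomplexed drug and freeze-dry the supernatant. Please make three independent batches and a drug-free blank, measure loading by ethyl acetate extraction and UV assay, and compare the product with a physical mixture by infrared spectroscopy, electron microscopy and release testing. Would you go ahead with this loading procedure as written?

The carrier is described as washed and insoluble, so my first concern is where it ends up in the centrifuge. Keeping the supernatant makes sense for free hydroxypropyl-β-cyclodextrin, whose complex dissolves while excess drug settles. Once the cyclodextrin is crosslinked into particles, I expect much of the loaded carrier to settle alongside the naringenin crystals. We would then discard most of the product.

Could the particles be fine enough to stay suspended? Some might, but nothing here establishes a stable colloid, and washing would tend to have removed both soluble material and the finest particles. The supernatant would probably yield a little carrier, some dissolved drug and stray crystals. That residue could even show an impressive loading percentage while being useless in quantity, and three batches could reproduce the result nicely.

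Simply keeping the pellet would not solve this. Naringenin is so poorly soluble that most of the gram should remain crystalline in 100 mL of water, and there is roughly ten times more drug than the cyclodextrin cavities could hold at one molecule each. Ethyl acetate extraction would count those crystals as loading. Their slow dissolution could also pass for gradual release, although the physical mixture would help expose that.

I am less worried about degradation, since room temperature, darkness and unbuffered water are mild conditions for both components. Nor would longer stirring help, because the difficulty is separating two solids afterwards.

I am fairly sure the procedure would disappoint as written, so I would load from solution and keep the solid. I would dissolve the naringenin in ethanol, let the nanosponge soak it up, and evaporate the solvent thoroughly under vacuum, so that all the carrier is retained. A small series at about 10, 20 and 30 percent drug by weight should show how much it can accommodate. Because evaporation also deposits any excess drug, I would add powder X-ray diffraction against matching physical mixtures. We would then make your three batches and blank using the highest loading that shows no drug crystals and still releases gradually.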